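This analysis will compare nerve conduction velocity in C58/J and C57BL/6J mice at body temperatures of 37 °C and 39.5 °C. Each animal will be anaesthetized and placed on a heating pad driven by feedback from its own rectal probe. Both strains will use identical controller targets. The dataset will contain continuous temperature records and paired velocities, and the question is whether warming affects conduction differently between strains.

These records arise from a controller that adjusts heating until each animal reaches the specified body temperature. Unequal exposure becomes a concern when awake mice share a fixed air temperature: C58/J needs about 33.5 °C to reach 39.5 °C, against 38.5 °C for C57BL/6J, so new strains must be brought up from a low setting. Individual feedback already compensates for such differences here. We will therefore retain the common targets, perform routine trace checks, and model velocity using strain, temperature and their interaction, with a random intercept for each mouse.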